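Bacteria grow from a mashed lymph node, so they must have penetrated its immune tissue. That tempting inference overlooks the wrapping and vessels that were mashed with it. Stained sections may show the bacteria stranded at the margins.

In a flow chamber, likewise, cells resting on the glass can pass for an anchored biofilm until a brisk flush sweeps them off. Each method lumps bystanders together with the real thing.

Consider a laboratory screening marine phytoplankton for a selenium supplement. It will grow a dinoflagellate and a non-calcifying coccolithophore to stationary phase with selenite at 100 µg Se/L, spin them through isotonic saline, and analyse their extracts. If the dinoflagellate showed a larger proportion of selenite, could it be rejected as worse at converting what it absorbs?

This screen also grinds up the wrapping with the contents, so it will overstate what got in. Selenite on an alga's surface is the equivalent of bacteria at the node's margins. A capable converter could be discarded merely for having a more retentive exterior.

Flushing is only part of the cure, because plain saline leaves bound selenite on these cells. Both species need three centrifugal washes in ice-cold saline containing 25 mM sodium phosphate at pH 7.5, which removes more of it and leaves organic selenium largely intact. Before ranking them, the laboratory should check in each one's cell extracts that selenite has stopped falling between washes and that the organic peaks have held.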